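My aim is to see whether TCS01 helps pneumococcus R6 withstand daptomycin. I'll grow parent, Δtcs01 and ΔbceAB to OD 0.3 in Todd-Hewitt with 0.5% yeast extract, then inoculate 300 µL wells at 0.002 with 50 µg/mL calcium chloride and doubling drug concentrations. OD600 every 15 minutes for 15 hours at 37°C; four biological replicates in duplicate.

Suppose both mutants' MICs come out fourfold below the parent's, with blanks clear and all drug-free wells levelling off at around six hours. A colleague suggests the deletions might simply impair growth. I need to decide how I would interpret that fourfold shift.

The telling detail is that the drug-free wells of all three strains level off at around six hours. Going from OD 0.002 to a typical plateau near 0.5 takes roughly eight doublings, so differences in growth rate accumulate visibly. A mutant with a doubling time just 25% longer would arrive about an hour and a half late.

For poor growth alone to mimic a lower MIC, the mutants would have to be so slow that wells still capable of growing looked clear at the end of the run. Here they keep pace with the parent, and the 15-hour run leaves about nine hours to spare. A defect small enough to hide in those curves would not plausibly erase growth across two doubling dilutions. Starting every strain from the same growth phase and density also keeps the inocula comparable, and all share the same calcium concentration, on which daptomycin activity depends. My drug-free controls therefore already answer my colleague's suggestion.

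A single dilution step would be within ordinary MIC variation, but two steps, reproduced across four biological replicates with clear blanks, is a credible difference. I would interpret it as a real fourfold increase in daptomycin susceptibility in both mutants: TCS01 and BceAB each help R6 withstand the drug under these conditions.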